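Dear student,

A low glucose yield might persuade you that a powder is poor in cellulose. But coarse, clumped grades can remain partly undissolved after the customary hour in sulfuric acid, probably because it soaks in slowly. Fine powders give no such trouble. An assay that must enter its sample shortchanges the bulkiest pieces.

Now to your project.

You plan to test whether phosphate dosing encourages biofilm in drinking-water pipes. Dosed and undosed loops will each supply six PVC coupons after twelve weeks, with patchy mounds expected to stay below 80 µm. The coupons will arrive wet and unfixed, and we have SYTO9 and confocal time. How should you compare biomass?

Think of the mounds as coarse grains and the dye as acid. Even at 10% coverage, large mounds can light up only around the rim, probably because little dye gets inside. Whichever loop grows more would be undermeasured more, and you could declare phosphate harmless despite severalfold more cells. All six replicates would share the error.

The chemist can mill everything, but you need intact mounds to image, so divide each coupon. On one piece, examine XZ and YZ sections for dark centres. Sonicate the other for three minutes in filtered, dechlorinated water, scrape, rinse and pool, then measure cells and intracellular ATP per area. Wherever mounds look hollow, let those numbers decide between the loops.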